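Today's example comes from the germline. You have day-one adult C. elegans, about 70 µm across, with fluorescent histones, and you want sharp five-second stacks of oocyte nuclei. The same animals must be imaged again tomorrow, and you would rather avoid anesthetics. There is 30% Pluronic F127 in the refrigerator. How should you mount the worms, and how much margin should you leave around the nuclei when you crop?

Press the animals to half their diameter or slightly less, using 30 µm beads to stop the coverslip. Compression is one minus bead size over worm width, so yours is about 0.57, within the target of 0.5–0.6.

Why so firm? Because adults push right through that gel, moving some 120 µm during one stack. You may feel kinder choosing 40 µm beads, but you will still face around 24 µm. At 30 µm, the glass supplies enough friction to leave just one or two. Keep the gel, since buffer allows several times more movement, and don't try 15 µm beads, which burst adults.

So, mix the beads into cold F127. Put it on the coverslip and around a 10 µL drop of worms, then press down to one bead layer within two minutes. Let it set, image, and wash them free. Ten minutes is well tolerated, though you should keep unmounted controls.

Now for your margin. Labs disagree on how well this works, so time-lapse several worms at five-second intervals and crop to fit what you see. Expect the nuclei themselves to wander a few microns.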